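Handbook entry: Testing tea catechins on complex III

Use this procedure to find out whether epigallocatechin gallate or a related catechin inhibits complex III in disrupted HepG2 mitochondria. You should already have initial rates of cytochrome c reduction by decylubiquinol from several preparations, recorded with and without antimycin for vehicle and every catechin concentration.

1. Graph the total rate, the antimycin rate and their difference on one absolute scale. Redox-active catechins can shrink the difference simply by raising the antimycin rate.
2. Compare each with its own preparation's vehicle, using confidence intervals, to identify which moved. Concentration-matched blanks are insufficient because blocking the enzyme can alter the background.
3. Treat a reduced total with constant background as support for inhibition. Treat increased background with a constant total as suspected interference, because the overall reaction has not slowed.
4. Verify by respirometry, because interference can also cover genuine inhibition.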